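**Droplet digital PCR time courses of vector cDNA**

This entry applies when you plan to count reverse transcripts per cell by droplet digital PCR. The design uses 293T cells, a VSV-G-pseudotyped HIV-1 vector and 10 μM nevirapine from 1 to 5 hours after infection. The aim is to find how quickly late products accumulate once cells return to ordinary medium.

Do not assume synthesis resumes at hour 5. It stays suppressed after this pulse despite reversible binding, whichever instrument counts the copies. The reason remains unresolved.

1. **Pilot the removal first.** Compare one medium exchange with several washes, because leftover drug is a credible cause at about 100 times the inhibition constant.
2. **Include drug-free and continuously dosed wells.** They show what normal synthesis and a maintained block look like in your cells.
3. **Assay late cDNA at hours 5, 7 and 9.** Ordinary qPCR is sufficient to follow recovery.
4. **Score when copies start increasing.** Decay of particles can lower the final count even when the restart is prompt.
5. **Confirm the block at any reduced dose.** Inhibition is dose-dependent, so less drug may let synthesis through.
6. **Choose the procedure from the result.** Washing and gentler pulses are unproven remedies. If both removals give a prompt rise, use either. If only washing does, require it. Otherwise, cut the dose or pulse length and repeat from step 1.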